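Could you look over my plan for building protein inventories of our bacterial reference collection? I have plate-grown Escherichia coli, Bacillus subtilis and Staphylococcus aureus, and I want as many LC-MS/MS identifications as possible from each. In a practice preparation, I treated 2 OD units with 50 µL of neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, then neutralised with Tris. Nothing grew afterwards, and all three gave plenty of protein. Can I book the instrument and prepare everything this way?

Keep TFA for E. coli and B. subtilis, but bead-beat the S. aureus. Your acid treatment can cost roughly two thirds of its peptide identifications while still killing every cell and giving a normal protein reading.

Heat 2 OD units in 500 µL of 2% SDS for 10 minutes at 95 °C. Beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, resting for 90 seconds between them. Spin for 5 minutes at 10,000 × g and clean up 20 µg of supernatant protein on magnetic SP3 beads. Reduce, alkylate and digest overnight at 37 °C with 1:50 trypsin.

The evidence for that loss is narrow, and your strain may differ. If you would still prefer acid throughout, first split one S. aureus culture and prepare it three times by each method. Inject equal peptide amounts with identical settings and turn off match-between-runs, which can hide missing identifications. Adopt TFA only if fully cleaved peptide counts, protein coverage and precision are comparable.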